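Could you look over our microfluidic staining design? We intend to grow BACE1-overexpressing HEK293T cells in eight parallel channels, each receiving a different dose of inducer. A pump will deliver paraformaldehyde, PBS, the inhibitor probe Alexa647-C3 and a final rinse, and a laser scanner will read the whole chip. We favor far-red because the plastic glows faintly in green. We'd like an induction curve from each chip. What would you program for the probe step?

Load a different conjugate. Your sequence fixes before staining, and Alexa647-C3, although usable on live overexpressing cells, does not stain after paraformaldehyde. The curve would look flat even with good induction. Dye identity matters for C3 even at a solvent-exposed site: Alexa647 leaves it at least a hundredfold less potent than Alexa488 or Alexa568 does.

Both of those conjugates stain fixed cells. Program 100 nM Alexa488-C3 for 15 minutes at room temperature initially, and subtract a matched channel pretreated with 2 µM unlabeled C3. If the plastic's green glow is troublesome, use Alexa568-C3.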